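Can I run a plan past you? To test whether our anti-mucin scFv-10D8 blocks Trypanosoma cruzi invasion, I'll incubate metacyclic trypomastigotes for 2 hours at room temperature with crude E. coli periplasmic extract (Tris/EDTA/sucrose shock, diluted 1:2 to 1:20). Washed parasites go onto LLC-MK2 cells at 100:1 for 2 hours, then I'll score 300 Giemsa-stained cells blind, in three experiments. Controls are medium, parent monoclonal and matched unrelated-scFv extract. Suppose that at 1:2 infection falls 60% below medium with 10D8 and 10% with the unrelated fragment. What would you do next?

The first thing to weigh is whether the extract simply harms the parasites. At 1:2 they spend two hours in substantial sucrose, EDTA and bacterial material, and damaged trypomastigotes would invade poorly. But your unrelated-scFv extract carries the same ingredients and costs only 10%. For toxicity to explain your result, the 10D8 preparation would have to be several times more damaging than its matched control, which is unlikely if they were grown and extracted in parallel. Washing also limits carryover to the host cells. A quick motility or dye-exclusion check is sensible, but I would expect it to look similar in both.

The other possibility is that binding clumps the parasites, so that fewer survive the washes as free swimmers. An scFv is nominally monovalent, although some form dimers. Explaining the effect this way would require roughly half the inoculum to be lost or trapped, which should be obvious when you count the washed suspension. I would consider it less likely than interference at the mucin coat, and more of a concern for the bivalent parent antibody.

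I would read your result as 10D8-specific inhibition. Infection is 40% of the medium value against 90% with the control fragment, which is about 55% inhibition relative to the appropriate comparator. Check that it fades across your dilutions towards 1:20 and that the parent monoclonal acts in the same direction. Next, I would purify the scFv, isolate the monomer and run a concentration series against the purified unrelated fragment and the parent, using equal numbers of motile parasites after washing. That gives you a potency, which the crude extract cannot. Confirming binding to metacyclics and separating attached from internalized parasites by differential immunostaining would then show which step of invasion it blocks.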